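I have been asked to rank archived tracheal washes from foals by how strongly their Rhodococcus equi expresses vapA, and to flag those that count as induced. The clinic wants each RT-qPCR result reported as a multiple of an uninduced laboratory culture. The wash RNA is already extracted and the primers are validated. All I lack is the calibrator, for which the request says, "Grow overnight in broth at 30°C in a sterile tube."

Every flag depends on that calibrator, and "sterile tube" will probably mean plastic. Some plastic tubes switch vapA on at 30°C, raising its mRNA as much as roughly 70-fold. My ranking would survive, but induced samples could look uninduced. I will write "glass" for every growth vessel, starter included. If we must use plastic, I will first compare several tubes from each lot with glass at 30°C, matching fill and shaking, because lots of one product differ. Only a lot that agrees within replicate variation can supply the calibrator.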